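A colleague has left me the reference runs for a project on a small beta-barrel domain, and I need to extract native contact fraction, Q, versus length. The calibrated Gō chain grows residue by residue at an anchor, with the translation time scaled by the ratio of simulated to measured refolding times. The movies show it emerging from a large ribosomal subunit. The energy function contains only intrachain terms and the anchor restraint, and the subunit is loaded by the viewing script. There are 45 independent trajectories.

I will group the frames by chain length, average Q within each trajectory, and then take the mean and standard error across all 45.

With physical tunnel walls, I would first ask whether residues were arriving too fast to move outward, since the resulting congestion is thought to add contacts. Here the subunit exists only in the viewer and exerts no force, leaving the chain free to spread in every direction. The usual time scaling is therefore appropriate. I can deliver the curve from these runs, labeled as the unconfined reference.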